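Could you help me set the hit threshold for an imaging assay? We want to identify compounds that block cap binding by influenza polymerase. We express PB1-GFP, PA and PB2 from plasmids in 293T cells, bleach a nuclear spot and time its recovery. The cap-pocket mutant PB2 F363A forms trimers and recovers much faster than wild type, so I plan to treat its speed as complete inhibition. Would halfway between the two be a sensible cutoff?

Hold off on the cutoff, because it could reject real inhibitors. F363A assembles normally but loses most of its RNA polymerase II association, so its roughly fourfold speedup cannot be assigned to cap binding. First, purify candidate controls through PB1 and compare endogenous serine-5-phosphorylated polymerase II per complex with wild type. Include F404A, which keeps that association and normal mobility. Next, verify loss of both cap binding and cap-dependent transcription yourself, since labs disagree about F404A. If a verified mutant moves normally, screen with a direct binding assay instead.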